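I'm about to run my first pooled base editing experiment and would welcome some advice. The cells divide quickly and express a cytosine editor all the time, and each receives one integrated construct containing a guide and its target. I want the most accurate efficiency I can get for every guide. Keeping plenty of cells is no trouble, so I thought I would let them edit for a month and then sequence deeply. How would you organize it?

Spend that sequencing on several harvests, centered on days 10, 14 and 17. Waiting three weeks or more can give you less editing and poorer reproducibility. No edit has to reverse for this to happen, because barely active cells need only divide faster, and a large culture won't stop them. Editor toxicity is only the suspected reason, and the timing is known from just one cell line, so test it in yours.

Start two or more separate infections at around 800 cells per construct, and save cells on days 3, 6, 21 and 27 as well. Using guides that reach 100 reads in each compared sample, follow average C-to-T editing at positions 4–8. Look for an unbroken stretch near the top of the curve where infections and successive harvests correlate well. End it when editing or agreement starts falling, however late that is.

Across that stretch, total each infection's edited reads and divide by its total reads, per guide and position. Check correlations and squared differences before combining infections. Finally, correct for recombination by dividing by the fraction of each guide still paired with its target in an early sample.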